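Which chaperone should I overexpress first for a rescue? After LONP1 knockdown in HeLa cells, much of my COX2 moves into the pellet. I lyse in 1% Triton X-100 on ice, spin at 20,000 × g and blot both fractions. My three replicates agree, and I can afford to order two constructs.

Before ordering, check that there is an aggregate to rescue. A membrane protein like COX2 can pellet reproducibly after mild extraction yet disperse readily. Split your control and knockdown lysates, and sonicate one half of each in the Triton before spinning, starting with eight 5-second pulses on ice. Spin everything identically and compare pellet/(pellet + supernatant). Also blot CLPX, a matrix protein whose aggregates should stay pelleted. If the excess COX2 persists, a rescue of aggregation is worth pursuing. If it is released while CLPX remains, your phenotype is detergent-insoluble but sonication-sensitive material.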